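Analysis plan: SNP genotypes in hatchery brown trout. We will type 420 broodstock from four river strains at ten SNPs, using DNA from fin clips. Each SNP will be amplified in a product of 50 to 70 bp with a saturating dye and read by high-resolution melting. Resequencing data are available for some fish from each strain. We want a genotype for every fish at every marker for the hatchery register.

A register filled straight from the software's clusters could miscall some heterozygotes. A heterozygote that is also heterozygous under a primer can give a distorted curve, even when that second variant lies at the 5' end, which routine design tends to ignore. This is known in pummelo, and we will check for it in trout.

The main safeguard comes before ordering. We will align sequences from all four strains and place both primers so that no base of either covers a known variant. We will also design spare markers.

Each assay will be screened on about two dozen fish spanning the strains, with both normalised and derivative curves inspected. Members of every curve group will be sequenced with outside primers. This includes apparent homozygotes, since complete loss of an allele, though not demonstrated in such assays, would look homozygous. We will keep watching for rare shapes throughout.

If a marker shows more than one heterozygote shape, we will withhold those calls and rerun the unusual fish beside a normal heterozygote and both homozygotes. An oddity that vanishes needs no redesign. If it persists, we will replace the marker. Weaker amplification of the mismatched allele is the likely cause, but an extra copy of the locus is possible. Replacement is workable either way, although it has not been shown to lower error rates.

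For an indispensable marker, we will try an unproven repair. We will sequence about 500 bp centred on the SNP in the unusual fish and three controls, using outside primers. If the fish is a heterozygote with a 5' variant, we will trim that position off the primer, keeping the 3' end, and run all four in triplicate with each primer version separately. Heterozygotes that match within replicate scatter only after trimming, while staying distinct from both homozygotes, point to the mismatch. In that case we will validate the trimmed primer on the panel. Otherwise, we will genotype that SNP by sequencing.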